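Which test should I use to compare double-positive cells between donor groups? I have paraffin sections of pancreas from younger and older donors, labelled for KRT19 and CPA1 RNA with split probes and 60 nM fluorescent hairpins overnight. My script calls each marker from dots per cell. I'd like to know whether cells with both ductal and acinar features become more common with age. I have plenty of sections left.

The usual answer is to compare per-donor fractions, but that trusts calls your staining may have inflated. Overnight hybridization chain reaction at 60 nM can deposit nonspecific dots, and a few in the wrong channel make an ordinary cell double positive. No statistical test repairs that.

Try restaining with a tenth as much hairpin, 6 nM each, for the same 12 to 16 hours. That is 2 µL of each 3 µM stock per millilitre. Keep the long incubation, since brief amplification leaves real dots dimmer against pancreatic autofluorescence.

The benefit has been reported by only one lab and hasn't been quantified. Check it on serial sections at 6, 20 and 60 nM, each with a no-probe control, and take the lowest that preserves detection in obvious ducts and acini. Add a hairpin-free section and a dye-free channel, especially as fluorescent pigment accumulates with age.

Exclude autofluorescent cells, reset your thresholds, and inspect double positives for overlapping neighbours. CPA1 is abundant, so use integrated intensity if its dots merge. Then compare the fractions with a Mann-Whitney test, using one value per donor.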